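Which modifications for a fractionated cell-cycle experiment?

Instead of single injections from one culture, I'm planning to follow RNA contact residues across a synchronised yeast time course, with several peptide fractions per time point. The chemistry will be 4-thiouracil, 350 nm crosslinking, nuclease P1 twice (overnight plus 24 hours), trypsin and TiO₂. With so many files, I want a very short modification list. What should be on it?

Start with two entries, +306.0253 and +385.9916 Da. P1's monophosphate products suggest that the first would suffice, but your chemistry makes the second, with two phosphates, the most frequently identified adduct. Don't dismiss it as cell-cycle phosphorylation. That phosphate is largely nucleotide-bound, even though its source hasn't been pinned down.

How much you'll gain is uncertain, so search one complete time point with and without +385.9916 Da at a 1% false discovery rate. If it adds well-supported matches, it stays on your list, however short.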